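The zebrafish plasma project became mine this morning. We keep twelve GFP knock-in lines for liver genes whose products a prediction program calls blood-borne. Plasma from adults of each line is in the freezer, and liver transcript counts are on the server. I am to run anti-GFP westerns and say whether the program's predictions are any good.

Scoring the program out of twelve would blame it for every failure of my blot. A fusion might misfold, lose its GFP or sit beneath a background band. Losing half or more is plausible, though the evidence is slim and comes from flies. I need a number for fish plasma.

So my first task is finding five or more similar knock-ins for proven plasma proteins. They must include scarce and processed ones of various sizes, because abundant ones alone would flatter the assay. They get the same handling and exposure as the candidates, beside untagged and intracellular GFP fish. Only repeatable, correctly sized bands exceeding background and leakage count.

The fraction of the entire panel detected is my sensitivity, s, and 1 − s is my miss rate. Twelve correct predictions should give about 12 × s detections. I'll doubt the program only if we fall well below that, allowing for the wide interval on s and for easier controls.

Before blaming low expression, I'll compare transcript counts of detected and missed lines by Mann–Whitney test.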